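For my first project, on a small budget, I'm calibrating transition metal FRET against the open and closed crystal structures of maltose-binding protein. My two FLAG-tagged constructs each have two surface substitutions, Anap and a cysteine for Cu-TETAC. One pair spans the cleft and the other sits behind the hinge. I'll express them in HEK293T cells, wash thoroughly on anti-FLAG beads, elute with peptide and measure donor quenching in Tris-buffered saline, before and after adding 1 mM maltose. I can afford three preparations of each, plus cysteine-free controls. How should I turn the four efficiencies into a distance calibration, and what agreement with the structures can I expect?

Each efficiency comes from E = 1 − F/F₀, where F is the fraction of fluorescence remaining after Cu-TETAC addition and F₀ is that fraction in the matching cysteine-free control. Distance then follows from r = R₀(1/E − 1)^(1/6), with R₀ calculated from your spectra and donor quantum yield, probably around 17 Å. Four points are too few to fit R₀ and also claim to have validated it.

Your controls should handle nonspecific quenching and the direct effect of maltose on Anap. Orientation is a modest concern with a metal acceptor. Incomplete labelling and flexible probes matter more, with the former lengthening apparent distances and the latter tending to compress their range. Neither should reverse the expected pattern, in which maltose increases quenching across the cleft and decreases it behind the hinge.

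The larger risk is that your maltose-free protein is not open. Both constructs retain the native binding site, and HEK293T lysate can contain glycogen fragments that bind tightly. Washing may not clear them, because released sugar can rebind to the concentrated protein on the beads. I cannot say how much would survive, but partial occupancy would shrink both distance changes, reproduce across preparations and look like a limitation of FRET. Cysteine-free controls would not reveal it.

Before spending your preparations, add the affinity-weakening W340A substitution to both constructs and their controls, so that carried-over sugar washes away. Since 1 mM maltose may then fail to saturate, titrate your first preparation to a plateau, probably near 10 mM, and use that concentration throughout. Plot the four distances, with variation between preparations, against modelled Anap-to-copper distances rather than backbone separations. Agreement within roughly 2 to 4 Å would be a reasonable hope, with changes in the right direction but somewhat smaller than predicted.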